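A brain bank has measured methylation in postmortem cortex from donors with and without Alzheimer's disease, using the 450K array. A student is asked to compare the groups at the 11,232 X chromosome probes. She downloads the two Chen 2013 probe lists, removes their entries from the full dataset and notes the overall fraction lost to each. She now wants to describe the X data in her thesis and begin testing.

Lists of polymorphic probes do not all extend to the sex chromosomes, however many autosomal entries they hold.

**1. Can she estimate X losses from the overall fractions?**

No. Scaling could imply upwards of a thousand polymorphism exclusions, but Chen's polymorphic list removes none from X or Y. Its cross-reactive counterpart removes probes from both, so even a shrinking X total would be false reassurance. Variant effects could still be mistaken for disease effects.

**2. What should she do before testing?**

She should assign each list's unique probes to chromosomes using the manifest, treating an X count of zero as missing coverage. She should then apply a recent annotation that contains X probes, ideally screening their final five bases and extension sites. Roughly 150–180 should be flagged at minor allele frequencies greater than 1%.

**3. What can her thesis claim?**

It can give each reference version, frequency threshold and counted loss. Without refiltering, it must call X unfiltered for polymorphisms. Flagged counts depend on definitions and do not prove which probes are affected, so she should examine the intensities behind key findings.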